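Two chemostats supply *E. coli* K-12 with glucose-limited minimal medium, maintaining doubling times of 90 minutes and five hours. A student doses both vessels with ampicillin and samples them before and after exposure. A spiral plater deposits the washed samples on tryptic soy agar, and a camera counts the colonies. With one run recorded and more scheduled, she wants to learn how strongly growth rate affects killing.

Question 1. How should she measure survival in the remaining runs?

She should count by most probable number (MPN), recovering the cells in antibiotic-free chemostat medium. After washing each sample, she resuspends it to its original volume in that medium and makes at least three tenfold series, passing 50 µL into 450 µL. The series must end in wells that remain sterile.

She incubates them at the vessel temperature, guarding against evaporation, until no further wells cloud over. This takes several hours of lag plus about 28 doublings at the rate the cells achieve in the wells. She then reads the pattern of positive wells against an MPN table, scales for the sample volume, and divides by a pretreatment MPN from the same vessel. If the pumps keep running during exposure, she also accounts for cells lost in the outflow.

Question 2. Both vessels are counted by the same instrument, so why would plating errors fail to cancel?

The loss depends on the condition of the cells. Ampicillin can leave survivors with damaged walls that recover in familiar liquid but die on rich agar, however precisely they are deposited. A fast population may be undercounted by tens of times while a slow one loses almost nothing. That factor multiplies the apparent protection, so a severalfold benefit can look like a hundredfold one. The evidence for these sizes is narrow, and whether the surface or the nutrient jump is responsible remains unsettled.

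Question 3. What would justify continuing with the spiral plater?

She needs agreement between plates and MPN on the same suspensions at each growth rate. The MPN-to-colony ratio should be about one before dosing and remain there afterward. If it climbs for either vessel, she should compare survival by MPN and, ideally, watch regrowth under a microscope. Since three wells per dilution give 95% limits of about fivefold either way, demonstrating close agreement takes more wells and independent runs.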